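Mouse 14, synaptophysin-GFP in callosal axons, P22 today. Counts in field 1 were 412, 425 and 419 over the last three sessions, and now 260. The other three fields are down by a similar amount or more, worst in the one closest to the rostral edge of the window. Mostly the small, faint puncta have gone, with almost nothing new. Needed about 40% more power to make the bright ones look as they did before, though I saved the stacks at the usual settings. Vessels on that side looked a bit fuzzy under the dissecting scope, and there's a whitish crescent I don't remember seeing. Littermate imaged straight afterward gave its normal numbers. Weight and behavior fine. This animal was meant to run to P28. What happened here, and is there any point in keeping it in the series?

Most likely bone is growing under the window from the rostral edge, possibly with thickened dura. The crescent, fuzzy vessels and extra power all suggest that the faint puncta are hidden, and the normal littermate clears the rig.

Exclude today's counts, but reimage within a day, matching bright puncta to their earlier intensity, and save those stacks. Under the dissecting scope, bone looks opaque and sharply edged, while dura looks diffusely hazy. Pus or swelling needs the vet.

Keep any fields where the faint puncta return, though regrowth will probably worsen before P28. Otherwise, end the series and keep the earlier sessions, checking the last for dimming. I wouldn't replace the window, since surgery could itself alter turnover.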